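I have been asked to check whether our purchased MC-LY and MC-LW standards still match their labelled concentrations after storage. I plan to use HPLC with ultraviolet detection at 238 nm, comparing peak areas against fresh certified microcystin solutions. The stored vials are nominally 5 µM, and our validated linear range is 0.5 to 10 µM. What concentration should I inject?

Most people would begin by injecting the solutions as they are, since that gives a good signal within the calibrated range. Is there any reason for me to do otherwise?

These two names do remind me of a loading limit. With wild-type aerolysin nanopores in 4 M KCl, just 50 nM of either gives two-level blockades, and the current often fails to recover. For that measurement I would use at most 25 nM and dilute if I saw steps.

But I am measuring light absorbed by material leaving a column. There is no protein pore to block, so that limit has no bearing on this job. Going down to 25 nM would put me twentyfold below the bottom of our validated range and throw away signal that I need.

I will run a blank and the fresh calibrants, confirm the retention times, and fit peak area against concentration for each congener. Then I will inject the stored solutions undiluted and compare the calculated concentrations with their labels.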